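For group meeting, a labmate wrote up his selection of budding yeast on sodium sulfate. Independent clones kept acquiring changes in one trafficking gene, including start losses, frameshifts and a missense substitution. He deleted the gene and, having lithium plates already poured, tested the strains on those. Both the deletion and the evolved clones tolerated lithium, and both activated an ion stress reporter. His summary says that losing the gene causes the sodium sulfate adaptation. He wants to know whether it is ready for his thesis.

The claim is not ready. He has tested a mutation that never arose, under conditions he never selected in. A deletion can share lithium tolerance and reporter activity with evolved alleles while being more sensitive than wild type to the selecting salt. The disruptive appearance of his mutations does not close that gap, since they might retain or alter some function. Evidence for such reversals is narrow, and his deletion may prove equivalent, but he has to check.

Most of his effort should go into recreating a start loss, a frameshift and the substitution, base for base, at the gene's normal position in the unevolved strain. Surrounding sequence should stay unchanged, and the control should carry any marker he uses.

Next he should pour the original sodium sulfate medium and a stress-free control, and spot tenfold series of ancestor, recreated mutants, evolved clones and deletion side by side. Where a recreated mutant equals its evolved counterpart, he can write that the allele suffices. Equating it with gene loss requires the deletion to match on sodium sulfate as well.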